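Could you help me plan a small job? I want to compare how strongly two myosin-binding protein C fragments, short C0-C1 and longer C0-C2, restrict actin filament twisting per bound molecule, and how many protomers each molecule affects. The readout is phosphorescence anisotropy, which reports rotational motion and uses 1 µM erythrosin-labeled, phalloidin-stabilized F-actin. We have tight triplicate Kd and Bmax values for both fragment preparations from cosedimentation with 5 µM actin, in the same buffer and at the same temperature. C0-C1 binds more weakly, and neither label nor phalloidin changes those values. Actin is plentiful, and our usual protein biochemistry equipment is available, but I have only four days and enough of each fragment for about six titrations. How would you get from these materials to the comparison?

You need anisotropy plotted against molecules bound per protomer, since plotting against added fragment would confuse weaker binding with weaker restriction. The quick route is to calculate occupancy from your Kd and Bmax, so the question is whether those values will carry over.

Buffer, temperature, label and phalloidin are already accounted for. Depletion of free fragment matters at these concentrations, but the quadratic binding equation handles it, provided the constants describe independent, equivalent sites.

That proviso is harder to dismiss. These fragments are known to contact actin through several domains, and they can bridge filaments. A molecule may also cover neighboring sites or change binding mode with crowding. Your constants could therefore be apparent values that describe 5 µM actin well but mispredict binding at 1 µM. Tight triplicates at one actin concentration cannot test this. The error need not cancel between fragments, because calculated occupancy is more sensitive to Kd for the weaker C0-C1. A twofold occupancy error would become roughly a twofold error in protomers affected, possibly creating the entire difference. This is only a risk, but it bears directly on your answer.

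Separate binding curves would consume scarce fragment. However, the optical measurement leaves the protein available, so you can cosediment the very samples you read.

I would run three titrations per fragment at 1 µM labeled actin, using separate samples concentrated at low occupancy and extending toward the plateau. Spin each straight after reading, at the same temperature, and quantify fragment and actin in the pellet against standards on the gel. Reserve a little of each fragment for an actin-free spin, since background pelleting would inflate these small bound amounts. Allow three days for paired titrations and gels, and the fourth for fitting.

Fit the fractional anisotropy change to 1 − (1 − v)^n, where v is measured fragment per protomer and n estimates the protomers affected, assuming random binding. Compare restriction per molecule using the initial slopes of the unnormalized curves. I am fairly confident in that comparison, with absolute n remaining model dependent.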